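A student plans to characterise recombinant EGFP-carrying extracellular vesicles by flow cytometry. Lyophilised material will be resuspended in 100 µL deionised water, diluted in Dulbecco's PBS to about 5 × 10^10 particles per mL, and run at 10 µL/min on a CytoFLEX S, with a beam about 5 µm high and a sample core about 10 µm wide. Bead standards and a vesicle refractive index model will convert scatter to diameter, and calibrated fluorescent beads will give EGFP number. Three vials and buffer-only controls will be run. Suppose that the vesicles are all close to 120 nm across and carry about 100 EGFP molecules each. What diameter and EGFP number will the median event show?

Both calibrations assume that each event is one vesicle, so the first step is to count the vesicles in the beam. A core 10 µm wide and a beam 5 µm high enclose about 390 µm³, or 3.9 × 10^-10 mL. At 5 × 10^10 per mL, this holds about 20 vesicles on average, and roughly 8 million pass each second. Single-particle measurement needs an occupancy far below one, so coincidence will dominate. Buffer controls will look clean, and the three vials will agree, because neither comparison tests for it.

Signals from simultaneous vesicles add. Twenty give about 2,000 EGFP equivalents and twenty times the scatter. Since scatter rises with roughly the fifth to sixth power of diameter at this size, the model would report about 200 to 220 nm, a deceptively plausible value.

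Baseline subtraction could reduce these figures. The beam is essentially never empty, so the electronics may remove much of the steady signal and trigger on fluctuations. These have a standard deviation of about 4.5 vesicles, so recorded peaks would still represent several vesicles or more.

The median event will therefore be a swarm, reading roughly 200 nm and of the order of 2,000 EGFP molecules, or perhaps 160 to 190 nm and 500 to 1,000 with strong baseline subtraction. Recovering 120 nm and 100 EGFP requires dilution about 5,000-fold further, to around 10^7 per mL, giving roughly 1,700 vesicles per second. A dilution series should then show proportional event rates with constant median scatter and fluorescence.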